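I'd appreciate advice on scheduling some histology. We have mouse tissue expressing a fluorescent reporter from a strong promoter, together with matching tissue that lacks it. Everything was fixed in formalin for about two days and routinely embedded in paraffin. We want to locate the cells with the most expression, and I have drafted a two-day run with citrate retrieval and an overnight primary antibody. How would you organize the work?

Put an hour of direct imaging ahead of that run. Embedding dims fluorescent proteins, but richly expressing cells may remain visible, and your hot citrate could extinguish them.

Take a sample slide and a negative one, keeping adjacent sections in reserve. Heat them at roughly 60°C until the paraffin melts. Allow 3 minutes per bath in two xylenes, 95% ethanol, 75% ethanol and distilled water, then apply aqueous antifade containing DAPI. Orient yourself by the nuclei and photograph the reporter promptly, using one nonsaturating exposure for both slides. Trust only signal that fits cell boundaries and stands well above the negative.

Use your staining protocol on the reserves if you see nothing, are unsure, or need the faint cells too. A dark slide alone cannot establish absence.

This can work for highly expressed TagGFP2 and mScarlet in lung, but findings elsewhere conflict, and histone-tagged eGFP and zsGreen can lose nearly everything. Establish how your reporter and tissue behave by comparing unstained and immunostained neighboring sections from a specimen you know is positive.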